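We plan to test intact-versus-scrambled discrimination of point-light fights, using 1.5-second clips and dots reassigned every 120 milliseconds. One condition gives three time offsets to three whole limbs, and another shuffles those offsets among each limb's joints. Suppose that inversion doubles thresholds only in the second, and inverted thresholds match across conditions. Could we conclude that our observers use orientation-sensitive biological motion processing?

Reviewers often raise single-dot tracking, but your short lifetimes already discourage it.

I did pause over the whole-limb foils. When both options keep the property that a manipulation attacks, its effect can go unseen. Figures with intact limbs probably look human whether shifted or not, and they yield little inversion cost even in normal observers. Used alone, they could lead you to deny processing that is present.

In your design, though, they serve as the matched control, where a ratio near one is expected. Your evidence comes from the condition that desynchronizes joints within limbs. The total perturbation is equal, and matching inverted thresholds would argue against a low-level difference between schemes. So yes, draw that conclusion, report both ratios, and run the design as it stands.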